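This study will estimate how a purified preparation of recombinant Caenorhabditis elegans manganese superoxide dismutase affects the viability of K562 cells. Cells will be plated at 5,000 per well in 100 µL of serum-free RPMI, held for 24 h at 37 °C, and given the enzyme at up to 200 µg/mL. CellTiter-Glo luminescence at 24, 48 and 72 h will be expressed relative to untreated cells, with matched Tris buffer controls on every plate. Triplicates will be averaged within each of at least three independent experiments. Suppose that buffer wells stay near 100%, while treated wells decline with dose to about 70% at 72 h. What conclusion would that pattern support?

Let's start with what we measure. CellTiter-Glo reports the ATP in a well, which reflects cell number and ATP per cell. Buffer wells near 100% tell us that the Tris vehicle does not explain the decline, so we can ask what else might.

Could serum withdrawal be responsible? By the last reading, our cells have spent 96 hours without serum and will probably be stressed and growing slowly. But the controls share that history, so starvation alone cannot produce a dose response. It may alter sensitivity, which means we should state the culture conditions with the result.

Could the preparation dim the assay itself? We would need about 30% inhibition of a well-buffered luciferase reaction. Superoxide dismutase does not consume ATP, and this much protein is unlikely to quench the light appreciably. Direct interference should also be about as strong at 24 hours as at 72, so our time course provides a check.

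Could something accompanying the protein affect the cells? At roughly 25 kDa per subunit, our top dose is about 8 µM, carrying at most a similar amount of bound manganese. That is probably too little to explain the effect even if some escapes, and K562 cells respond poorly to endotoxin. We cannot exclude every impurity, but that matters mainly for a claim about catalytic mechanism, which would need an inactive enzyme control. Our stated question concerns the preparation.

So the pattern supports a modest, dose-dependent reduction in ATP-based viability of K562 cells by this preparation in serum-free medium, reaching about 30% at 72 hours. Half-maximal inhibition relative to control was not reached by 200 µg/mL. We should not translate that into 30% of cells killed, since slower growth or lower ATP per cell would give the same reading.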